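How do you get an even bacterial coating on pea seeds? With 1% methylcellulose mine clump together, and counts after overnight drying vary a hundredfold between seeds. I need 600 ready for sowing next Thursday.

Too much liquid is the likeliest cause, since clumps coat and dry unevenly. Trial this on 50 seeds now:

1. Suspend cells at about 10^9 to 10^10 CFU/mL in 0.5% methylcellulose.
2. Add about 1 mL per 100 g of dry seed, in portions, shaking in an inflated bag for two minutes.
3. Spread the seeds apart on mesh for 30 to 60 minutes in the shade. Dust with sterile talc if tacky.
4. Plate ten seeds individually, then ten more next morning. If the spread widens overnight, drying is killing the cells.

Aim for counts within about threefold. If they stay erratic, use a peat carrier or pipette a fixed dose onto each seed at sowing. Otherwise, coat 700 on Thursday morning and sow within a few hours.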